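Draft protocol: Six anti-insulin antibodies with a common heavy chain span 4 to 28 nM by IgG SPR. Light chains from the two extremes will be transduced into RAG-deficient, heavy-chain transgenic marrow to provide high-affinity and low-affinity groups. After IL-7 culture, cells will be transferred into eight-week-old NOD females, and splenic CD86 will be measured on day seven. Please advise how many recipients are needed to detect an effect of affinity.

Comments: The groups get their labels from a measurement made outside the context being tested. Labels assigned by proxy can be swapped without anyone noticing, and no sample size corrects that.

The proxy here is soluble IgG. Its SPR affinity can misrank insulin binding by the corresponding B cell receptor, even when expression is equal. How often or why this happens isn't known. If your "low" receptor actually captures more, you could report the relationship between binding and activation backwards. Establish the contrast before counting mice:

1. Express all six as membrane receptors, with a nonbinding control, and gate on the same narrow range of Fab-stained immunoglobulin.
2. Titrate singly biotinylated insulin, including the mouse hormone, over 0.1 nM to 10 µM. Express background-subtracted binding as a fraction of saturation.
3. Add excess unlabeled insulin to loaded cells and fit an exponential decay for each half-life.
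4. Assign the high and low groups by occupancy near physiological levels, supported by half-life, and size the cohort from a pilot transfer of that pair.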